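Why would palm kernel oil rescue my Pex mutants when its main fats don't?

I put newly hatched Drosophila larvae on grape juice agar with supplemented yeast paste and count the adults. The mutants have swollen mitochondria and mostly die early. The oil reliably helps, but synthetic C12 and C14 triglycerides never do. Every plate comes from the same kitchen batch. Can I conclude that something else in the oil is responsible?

Best answer: Not yet. Ask your kitchen whether the agar contains nipagin, also sold as Tegosept or methylparaben. It can harm mitochondria, and larvae contact it even when the paste has none. If your synthetic fats are slightly toxic, the two burdens together could wipe out their benefit. Neither a shared batch nor a working oil control excludes that interaction.

If it is there, pour fresh plates with and without it. On each kind, offer plain paste, oil, C12 and C14 exactly as before, to both mutants and wild type. Start with five or more plates of 25 first instars per condition and note any microbial growth. A small drop in wild-type survival hints at a harmful preparation.

For each fat, calculate this from survival, with a confidence interval based on plates:

Masking = (fat − plain) without nipagin − (fat − plain) with nipagin.

If everything improves equally, nipagin is harmful but doesn't explain your puzzle. A fat that beats plain paste without nipagin is sufficient under those conditions, though it may not match the oil. The evidence is limited to one mutant, and the mechanism is unproven.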